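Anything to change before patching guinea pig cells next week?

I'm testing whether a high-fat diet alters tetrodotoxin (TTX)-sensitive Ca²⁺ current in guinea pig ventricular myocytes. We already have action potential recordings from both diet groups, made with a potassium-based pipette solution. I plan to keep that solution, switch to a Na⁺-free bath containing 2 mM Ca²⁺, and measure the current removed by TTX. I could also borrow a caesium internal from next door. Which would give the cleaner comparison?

Neither is suitable, because both K⁺ and Cs⁺ can pass outward through cardiac Na⁺ channels. With external sodium gone, that trickle can rival or exceed the calcium influx. It is TTX-sensitive too, so subtracting will not get rid of it. A diet that only reduced calcium entry could appear to eliminate it.

Fill your pipettes with the impermeant cation N-methyl-D-glucamine instead. The recipe is 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, set to pH 7.3 with HCl. Keep potassium, caesium and sodium out of both pipette and bath, including the titrants, and use the same solutions for both diets.

Hold at −100 mV and cover −90 to −25 mV in 5 mV steps, first without TTX and then with at least 10 µM. Compare the difference curves after dividing by capacitance. Any cell showing outward difference current needs more dialysis time and a stability check.

This advice rests on a small amount of mouse work. To see how much masking occurs in guinea pig, try the borrowed internal on a few extra cells.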